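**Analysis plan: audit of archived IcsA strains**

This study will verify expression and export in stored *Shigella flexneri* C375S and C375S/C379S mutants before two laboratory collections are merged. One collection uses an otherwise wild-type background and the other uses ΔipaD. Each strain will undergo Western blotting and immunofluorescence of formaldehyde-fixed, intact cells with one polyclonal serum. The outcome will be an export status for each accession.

Absent fluorescence will trigger further testing and will not determine status. These mutants export IcsA and give normal blots, yet fail to stain with at least one polyclonal. They do stain in ΔipaD, so disagreement between the collections will not be taken as evidence of mislabelling. Every comparison will use wild-type IcsA in the matching background.

For unstained accessions, the primary measure will be passenger loss from intact cells in 20 µg/mL proteinase K (PBS, 10^9 cells/mL, 37°C), relative to enzyme-free samples. Reactions will receive an equal volume of SDS sample buffer and be heated without delay at 100°C for 15 minutes. A blot will be accepted only if wild-type passenger is digested and a protease-sensitive periplasmic marker is retained in both strains. The confirming measure will be cleaved passenger in filtered, precipitated supernatant.

A defective status will require resistance that permeabilization removes, with no evidence of export from shedding or any tag staining. Accessions showing both wild-type digestion and shedding will enter the merged collection as export-competent.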